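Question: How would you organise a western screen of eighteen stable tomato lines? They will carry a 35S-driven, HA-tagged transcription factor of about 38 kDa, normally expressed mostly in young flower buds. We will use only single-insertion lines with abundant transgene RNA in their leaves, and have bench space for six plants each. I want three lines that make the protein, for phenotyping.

Best answer: Silencing is the usual fear with 35S, but your RNA requirement already deals with it.

What remains is that you want to know about manufacture, and a blot only takes inventory. Stocks reflect outgoings too, so samples with different loss rates can't be compared as though only input mattered. Fly cells treated with an actin inhibitor, for instance, take in fluorescent dextran slowly, yet eventually look as bright as controls because they also expel it slowly.

For you, the outgoing side is protein degradation, which a constitutive promoter does nothing to equalise between organs. Pick an organ with rapid turnover and you will score useful lines as negative. Tagged PLATZ1 in wheat can give blank leaf blots despite plentiful RNA, probably owing to the proteasome, while showing up in the apices and young stems where its native gene is most active.

Your factor may differ, so treat its native pattern as a first guide. Blot young buds and leaves from a few lines, alongside the same nontransgenic tissues and a transfected protoplast control. Screen all eighteen at a matched stage in whichever tissue is dependable. For blanks, prepare leaf protoplasts from the stable line, add 50 µM MG132 or DMSO, and extract at zero, two and four hours. If the proteasome is responsible, a band should emerge only with MG132.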